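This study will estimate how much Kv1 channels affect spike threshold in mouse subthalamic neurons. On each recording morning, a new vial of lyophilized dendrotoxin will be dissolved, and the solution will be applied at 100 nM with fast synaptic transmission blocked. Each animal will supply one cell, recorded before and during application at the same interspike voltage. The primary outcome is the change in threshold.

Threshold shifts arise when toxin blocks potassium current that opposes spike initiation, and they may be only 1.5 to 4 mV. Weeks of frozen storage in solution may weaken the toxin and shrink them further. Here the solution is used on the day it is made, so no storage-age analysis or exclusion is needed.

We will therefore use the standard paired comparison at matched voltage, reading threshold at 10 V/s from averages of at least 50 peak-aligned spikes. We will report the mean difference and its 95 percent confidence interval.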